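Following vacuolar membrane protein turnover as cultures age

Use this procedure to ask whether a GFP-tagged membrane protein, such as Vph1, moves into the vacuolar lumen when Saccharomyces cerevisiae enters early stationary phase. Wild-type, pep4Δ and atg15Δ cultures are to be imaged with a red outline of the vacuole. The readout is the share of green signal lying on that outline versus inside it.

The red outline forms when FM4-64 inserts into the plasma membrane and is carried to the vacuole during a dye-free chase. That journey reportedly takes much longer in early stationary phase than in log phase. Early stationary pep4Δ and atg15Δ cells lag behind wild type, and many still have dye at the surface and in puncta 3 h after washout. This holds for at least one background grown for about 32 h from OD600 0.2, at 30 °C in synthetic glucose medium with casamino acids. Under other conditions, leave time for a delay and look for one.

1. Choose the medium. Consider staining, washing and chasing in the culture's own cell-free spent medium. Fresh medium refeeds cells and is reported to inhibit movement of at least one membrane protein into the lumen, the very process being measured.

2. Pulse with 2 µM FM4-64 for 5 min, wash, and chase for 3 h. Reserve 0.5 h for log-phase samples, since in older cells it risks outlining the wrong compartment. These settings are serviceable, though not necessarily optimal, and the 3 h needs verifying in spent medium.

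3. Examine every strain beside wild type of the same age. Count cells with clean rims and cells with surface or punctate dye, and keep 3 h if nearly all are clean. This step matters most, because a well-labelled wild type cannot vouch for a mutant.

4. If many cells fall short, test 5 h and adopt it only if the counts improve. Nobody knows whether lagging cells are slow, stalled or dying, and waiting would help only the slow ones. Stagger pulses so that all strains are imaged at one culture age.

5. If labelling is still incomplete, check viability and report the incompletely labelled fraction, so readers know which cells the result represents.

6. Quantify GFP against FM4-64 in strains that label cleanly. For the others, take the vacuole boundary from transmitted light or a validated independent marker.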